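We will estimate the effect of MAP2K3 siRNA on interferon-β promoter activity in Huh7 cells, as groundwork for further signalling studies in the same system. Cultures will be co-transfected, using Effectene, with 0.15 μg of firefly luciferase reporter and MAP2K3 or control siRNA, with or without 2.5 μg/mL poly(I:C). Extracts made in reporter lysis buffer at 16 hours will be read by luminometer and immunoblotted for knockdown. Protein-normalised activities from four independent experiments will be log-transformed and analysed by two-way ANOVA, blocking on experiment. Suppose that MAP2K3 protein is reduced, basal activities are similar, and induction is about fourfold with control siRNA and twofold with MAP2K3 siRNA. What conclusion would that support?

The quantity of interest is the ratio of the two inductions. Twofold against fourfold gives about 0.5, and on the log scale this is the siRNA by poly(I:C) interaction in the planned ANOVA. Similar basal activities mean that the smaller induction reflects a lower stimulated signal.

One possible concern is that Huh7, as a cancer line, might depend unusually heavily on MAP2K3. However, general deterioration severe enough to halve reporter output within 16 hours should also depress basal activity, and it has not. A signalling dependence peculiar to Huh7 would limit extrapolation to primary hepatocytes, but the follow-up work uses these same cells, so it would still be the relevant result.

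Another is that protein normalisation corrects for the amount of extract without correcting for plasmid delivery. A delivery difference between the siRNAs would affect both stimulated and unstimulated wells and largely cancel in the fold induction. To explain the result, delivery would have to fall by half specifically when MAP2K3 siRNA and poly(I:C) were combined, across four experiments. That is unlikely with matched amounts of siRNA.

An off-target effect of the siRNA is also possible, since the immunoblot establishes only that the intended protein falls. Nevertheless, MAP2K3 activates p38, which can phosphorylate ATF-2, a component of the interferon-β enhanceosome. A partial loss of induction is therefore a natural on-target outcome, and a second siRNA or rescue would be ordinary confirmation during the follow-up.

Provided the confidence interval for the interaction excludes no effect, the result supports the conclusion that MAP2K3 contributes positively to poly(I:C)-induced interferon-β promoter activity in Huh7 cells. Knockdown roughly halves the induction, with little effect on basal activity. This is a sound basis for examining p38 activation and endogenous interferon-β expression in the same system.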